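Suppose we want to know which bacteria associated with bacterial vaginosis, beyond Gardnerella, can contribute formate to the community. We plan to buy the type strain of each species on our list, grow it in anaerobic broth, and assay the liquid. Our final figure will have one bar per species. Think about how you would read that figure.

Each bar comes from the descendants of one isolate growing in one medium. We then write a species name underneath, and the claim becomes much larger than the measurement. Gardnerella vaginalis shows how this goes wrong. Its type strain, ATCC 14018, secretes no formate that we can detect, while UPII 315-A does secrete it. That gives us reason to check our other species, though it cannot tell us their answers.

So we add independent isolates and run a known producer alongside them. We grow triplicates anaerobically, starting with 48 hours at 37°C, read OD600, and subtract the medium's own formate. An empty bar means something only if growth was good and the control both grew and produced.

Could we encourage secretion? Most producers across these genera release more with sodium pyruvate, and roughly 9 and 83 millimolar are reasonable amounts to try. But some isolates just grow worse, and ATCC 14018 stays negative, so supplementation cannot replace strain testing. We will plot one bar per strain and take confirmed producers into the community experiments.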